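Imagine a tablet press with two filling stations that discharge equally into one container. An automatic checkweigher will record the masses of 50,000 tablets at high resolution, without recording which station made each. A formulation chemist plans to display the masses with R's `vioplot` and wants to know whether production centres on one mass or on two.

Reading one bulge as one production peak could conceal a real offset between the stations. To see how, let small filling errors give each station Gaussian scatter with standard deviation σ, and let the means differ by dσ. With z measured from their midpoint in units of σ, the pooled density is

f(z) = [φ(z − d/2) + φ(z + d/2)] / 2,

where φ is the standard normal density. Its curvature at the centre is (d²/4 − 1)φ(d/2), so a valley opens only when d exceeds 2. At d = 2.5, the valley lies roughly an eighth below the peaks. Default `vioplot` nevertheless draws one bulge there, even for samples this large, probably through oversmoothing.

Hartigan's dip test works from the cumulative distribution and detects the split at about this spacing. Run `diptest::dip.test(mass)` on unrounded masses and redraw with `geom_violin` or `MDplot`. If neither shows a split, state "no evidence of multimodality". If a small p-value accompanies two clear peaks, report multimodal tablet mass, citing both functions.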